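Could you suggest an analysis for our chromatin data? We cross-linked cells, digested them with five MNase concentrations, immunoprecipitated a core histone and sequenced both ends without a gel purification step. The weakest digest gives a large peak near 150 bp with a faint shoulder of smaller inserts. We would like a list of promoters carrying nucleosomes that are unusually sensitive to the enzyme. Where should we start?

The faint shoulder in your weakest digest is where to look. Sensitive nucleosomes are already cut below full length there, so their promoters appear vacant in a 150 bp profile. Combining all lengths merely lets intact particles drown them out.

Extract inserts under about 140 bp at each concentration, and scale each set to one million using its own count. Call peaks from the weakest digest's set. List promoters where such a peak occupies the gap between ordinary nucleosomes and declines as MNase rises. Your histone pulldown justifies attributing it to histone-containing particles.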